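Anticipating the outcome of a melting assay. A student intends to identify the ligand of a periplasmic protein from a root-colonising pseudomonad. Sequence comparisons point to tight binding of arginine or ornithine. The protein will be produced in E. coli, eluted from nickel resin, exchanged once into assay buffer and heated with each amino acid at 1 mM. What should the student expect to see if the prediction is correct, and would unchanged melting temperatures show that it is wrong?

The thermal shift of a solute binding protein can depend on how the sample was prepared. A protein that holds a common metabolite tightly can show no shift after routine purification and a shift of about 10 °C after exhaustive dialysis. The student may therefore see either a clear rise or nothing, even with a correct prediction. How often binding is missed is unknown, since the evidence comes chiefly from a single arginine-binding protein.

The explanation is unsettled. Ligand from the expression host may remain bound, although an excess of ligand should normally stabilise even a loaded protein. Alternatively, a substance such as imidazole or nickel may interfere. Dialysis addresses either, so the equilibrium argument does not justify omitting it.

A shift above about 2 °C should go straight to isothermal titration calorimetry, and confirmation there is enough to identify the ligand. A flat result calls for a few more days of work, with no guarantee of success. In that event, the student should perform four successive, strongly agitated dialyses and retest both amino acids before rejecting the prediction.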